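A brain imager would naturally assume that a result which replicates in new listeners is secure. Yet the neural network layer that best matches a region's responses to sound can replicate well and still change with the comparison metric, because one metric reweights the network's features and another doesn't. More generally, repetition exposes only the uncertainty in whatever is allowed to vary.

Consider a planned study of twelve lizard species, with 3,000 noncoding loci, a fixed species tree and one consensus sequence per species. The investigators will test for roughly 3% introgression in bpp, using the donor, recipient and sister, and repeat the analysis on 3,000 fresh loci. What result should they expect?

Only the loci will vary, so any error tied to the rest of the analysis will recur unnoticed. Fresh loci correspond to fresh listeners, and the chosen species and gene-flow model to the metric. The two estimates may match closely, and persuade the investigators of a history that depends on their shortcut.

With single exon sequences, bpp's verdict on weak introgression can reverse when either species or modelled events change. The cause is uncertain, and the same behaviour in noncoding loci is only suspected. To find out, begin with all twelve species, dividing the loci to cut the cost. Add several triplets and sets of about five, and fit the larger sets with and without major events elsewhere. Report introgression if the Bayes factor remains above 100 throughout, and an unresolved event if verdicts differ.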